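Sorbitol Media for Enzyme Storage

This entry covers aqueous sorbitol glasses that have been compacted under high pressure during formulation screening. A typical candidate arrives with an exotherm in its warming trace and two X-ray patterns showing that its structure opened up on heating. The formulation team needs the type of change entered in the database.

The usual approach is to enter "polyamorphic" whenever the endpoints resemble water's, but a compacted glass that merely relaxes can look the same.

1. Pressure-anneal a series spanning water to concentrated sorbitol, because this exposes each dense state's glass transition.

2. Scan to just beyond the first exotherm, avoiding crystallization, so that the expanded glass survives.

3. Anneal for 30 minutes, trying 128 K first, then cool and rescan. Annealing makes a faint low-density transition detectable.

4. Compare the enlarged scans, giving the first most weight. Distinct transitions before and after expansion support polyamorphism. One shared large transition resembling concentrated sorbitol's indicates relaxation. Either process can leave a large rescan step, so ask whether the dense glass still has its own lower transition.

5. Follow the halo in 2 K increments, since a jump with coexistence suggests two states and gliding suggests one. Overlap can disguise a jump, so enter "continuous relaxation" only when calorimetry agrees.

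6. Verify the crossover with your own series, because labs have obtained conflicting results and limits for other solutes may not transfer.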